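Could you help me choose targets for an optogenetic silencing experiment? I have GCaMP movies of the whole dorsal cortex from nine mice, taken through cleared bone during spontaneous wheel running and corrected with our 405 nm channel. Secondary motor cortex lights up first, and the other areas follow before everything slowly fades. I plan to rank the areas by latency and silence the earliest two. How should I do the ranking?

First establish that those latencies are neural. Under cleared bone, shifting blood absorption can create that same rise and fade without any indicator, sometimes surviving 405 nm correction.

Run GFP-only mice with matching surgery, expression, optics and speeds through your pipeline. Subtract their onset-aligned ΔF/F area by area, bootstrapping mice and then onsets. Rank only areas that clearly exceed the control, and confirm the leaders electrophysiologically.

For new animals, use glass windows, which should largely remove the early artifact while leaving the fade. The evidence is limited, so include windowed GFP mice too.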